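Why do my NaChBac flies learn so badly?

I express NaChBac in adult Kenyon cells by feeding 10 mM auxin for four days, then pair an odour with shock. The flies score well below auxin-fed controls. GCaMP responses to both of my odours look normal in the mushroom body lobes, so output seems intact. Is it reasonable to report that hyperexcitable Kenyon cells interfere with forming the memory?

Best answer: Your Kenyon cells may be almost silent. By four days, NaChBac can leave axonal and dendritic calcium looking normal while nearly abolishing spikes. Slow depolarisations and local compensation probably sustain the influx, though that explanation is inferred.

Settle it with in vivo whole-cell recordings on day four, from roughly ten somata each in NaChBac flies and auxin-fed controls. Keep cells near −60 mV and inject one-second pulses from −40 to +100 pA, 10 pA apart, adjusting until controls spike dependably. Compare firing at each current, maximum rate and input resistance. Somatic spikes are small, so check them by eye, and keep plateaus exceeding 100 ms out of the count.

Without a rig, move your imaging plane to the cell bodies. Average odour-evoked ΔF/F over all of them without selecting responders, because the somatic signal stays low when the lobes recover.

If firing is down, you cannot blame hyperexcitability for the poor learning. Cutting induction to two days will not restore spiking, so try another activator and put it through the same test.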